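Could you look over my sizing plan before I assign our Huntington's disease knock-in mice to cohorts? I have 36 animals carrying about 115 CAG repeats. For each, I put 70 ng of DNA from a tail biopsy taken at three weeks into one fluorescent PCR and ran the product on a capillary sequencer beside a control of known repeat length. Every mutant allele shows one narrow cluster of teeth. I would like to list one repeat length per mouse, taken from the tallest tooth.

Local peaks in the expanded part of a long CAG trace can shift and change height between PCRs, possibly because few long templates amplify. Tabulating such peaks, as in aged brain, takes independent reactions for every animal.

Your DNA comes from three-week tails, where little expansion has occurred. Nearly all mutant templates have about the same length, so it hardly matters which ones amplify, and the surrounding teeth are mostly stutter. Go ahead with one PCR per mouse. Take the tallest tooth, convert its size using your control, and assign the cohorts.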